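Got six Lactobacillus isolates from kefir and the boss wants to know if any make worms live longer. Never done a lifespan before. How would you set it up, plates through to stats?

I'd screen all six against E. coli OP50 using N2 worms at 20°C, then confirm any hits. Allow four to five weeks per run.

1. Grow the isolates in MRS for 24 to 48 hours at 30°C without shaking, and OP50 overnight in LB. Wash twice in M9 and resuspend at equal wet weight, around 100 mg/mL.
2. Spot 100 µL onto 6 cm peptone-free NGM plates. Lactobacilli barely grow on NGM, and omitting peptone keeps OP50 comparable. Include 50 µM FUdR to block progeny.
3. Synchronise worms by bleaching or a four-hour egg lay, and raise them all on ordinary OP50 plates, since larvae develop poorly on lactobacilli alone.
4. Move late L4s onto test plates and call that day 0. Use four plates of 30 per group, enough to detect roughly a 15% change, and have someone code the labels.
5. Transfer to fresh plates every two days for the first week, then twice weekly, never letting food run out.
6. Score every other day, counting a worm dead when it doesn't respond to gentle prodding. Record missing, bagged or ruptured worms as censored on that day.
7. Plot Kaplan-Meier curves and run log-rank tests against OP50 in OASIS 2 or R, correcting for six comparisons with Holm or Bonferroni. Log-rank can miss a diet that mainly reduces early deaths, so also plan a generalised Wilcoxon test, which weights those more (rho = 1 in R's survdiff). Report both tests, mean and median lifespan with confidence intervals, deaths and censored numbers.
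8. Test hits in three independent runs, reporting each separately. Fix the primary test beforehand: Wilcoxon if the screen's curves separated early then converged, otherwise log-rank. Do one run without FUdR, which can alter lifespan effects, transferring daily during egg laying.

The main trap is that worms may live longer simply because they eat less or escape mildly pathogenic OP50. Watch for thin, pale animals and lawn avoidance. If you see either, or many crawl off, switch to a 1:1 mix with OP50. Compare hits against heat-killed OP50 too.

Practise picking beforehand, because rough handling kills worms early. OP50 controls should have a median of roughly 17 to 22 days.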